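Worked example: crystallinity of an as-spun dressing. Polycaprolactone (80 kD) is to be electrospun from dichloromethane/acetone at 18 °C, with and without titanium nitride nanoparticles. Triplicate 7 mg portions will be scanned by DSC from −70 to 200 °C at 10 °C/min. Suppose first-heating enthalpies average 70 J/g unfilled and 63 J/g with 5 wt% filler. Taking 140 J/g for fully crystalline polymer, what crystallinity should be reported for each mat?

Report 50% crystallinity for the unfilled mat and about 47% for the polymer in the filled mat.

Crystallinity is the measured melting enthalpy divided by the enthalpy expected if all the polymer present were crystalline. For the unfilled mat, this is 70/140 = 0.50. Titanium nitride adds mass but does not melt in this range, so the filled mat needs a polymer fraction of 0.95, giving 63/(0.95 × 140) = 0.474. Omitting that correction would give 45%.

The first heating is the appropriate scan because melting erases the structure produced by spinning. Could crystals formed during the scan inflate the result? That would require a substantial amount of crystallisable polymer to have been trapped in an amorphous state, as happens in electrospun polylactide. Polycaprolactone, however, has a glass transition near −60 °C and melts near 60 °C. At 18 °C its chains are mobile and crystallise readily, so the process is largely complete before the sample reaches the pan. No appreciable cold crystallisation is expected, and the melting enthalpies can be used as given.

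Of the 7 J/g difference between the mats, half comes from dilution by filler and half corresponds to the roughly three-point difference in polymer crystallinity. The results table should list as-spun values of 50% and 47%, each with its triplicate standard deviation, and state the 140 J/g reference.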